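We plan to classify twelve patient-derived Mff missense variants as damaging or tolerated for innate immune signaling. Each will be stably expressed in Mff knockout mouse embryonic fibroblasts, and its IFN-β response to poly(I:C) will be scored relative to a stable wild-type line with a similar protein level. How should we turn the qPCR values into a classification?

Start with each line's induction. Assuming efficient amplification, F = 2^(−ΔΔCt), comparing stimulated with unstimulated wells after reference-gene normalization. A construct contributes whatever exceeds the empty-vector knockout, so:

Score = (F_variant − F_knockout) / (F_reference − F_knockout).

This requires a reference that rescues. But induction depends on Mff's phosphorylation as well as its abundance. In these fibroblasts, stable wild-type Mff can become heavily phosphorylated at S146 (isoform 8 numbering), which blocks antiviral function. The denominator then approaches zero and the scores become meaningless, however well protein levels match. Mitochondrial fission cannot certify the reference either.

So establish the denominator first. Transfect reference, empty-vector knockout and wild-type cells with 1 µg/mL low-molecular-weight poly(I:C), and measure IFN-β mRNA at 8 h. The reference must rise clearly above the knockout, toward wild-type cells.

If it does, keep it. If it does not, blot for phosphorylated and total Mff to diagnose the failure. Transient wild-type Mff does rescue, so move the whole panel to unselected transient transfection, and classify the variants once that reference passes.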